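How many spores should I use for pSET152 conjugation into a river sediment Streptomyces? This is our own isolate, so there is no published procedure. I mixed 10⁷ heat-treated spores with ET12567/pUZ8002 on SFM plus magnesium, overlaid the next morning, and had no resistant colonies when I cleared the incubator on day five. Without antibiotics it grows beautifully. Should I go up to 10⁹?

Best answer: Test the agar before adding spores. SFM can feed an isolate perfectly well and still produce zero exconjugants. Repeat with casein starch plates beside it (10 g starch, 1 g casein, 0.5 g K₂HPO₄, 15 g agar per liter, pH 7), with 10 mM MgCl₂ in both. This isn't widely tested, hence the pairing.

Borrow S17-1 as well, because that methylating donor sometimes boosts yields more than tenfold. And give it at least ten days. Latecomers resembling shiny, nonsporulating contaminants could be your clones, so restreak on selection without added magnesium or calcium, then check by PCR.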